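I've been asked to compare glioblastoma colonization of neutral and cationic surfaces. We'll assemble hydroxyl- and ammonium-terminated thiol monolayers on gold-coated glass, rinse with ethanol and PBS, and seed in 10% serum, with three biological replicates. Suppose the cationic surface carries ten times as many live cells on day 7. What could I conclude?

I'd be crediting a designed property after only a short wash, and that can mislead when the property merely compensates for something left over from fabrication. Rinsed thiol–acrylate gels are a case: they suppress colonization, probably by releasing residues, and high charge hides it. Days of dialysis can bring neutral gels level.

But that explanation needs a reservoir, a volume of material holding loose polymer or solvent beyond the reach of a rinse. My coating is one molecule thick, on gold and glass that don't swell. Excess thiol and solvent are exposed directly to the wash.

So I could conclude that these cells colonize the cationic monolayer better than the hydroxyl one in this medium. I'll rinse and seed as planned, without dialysis.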